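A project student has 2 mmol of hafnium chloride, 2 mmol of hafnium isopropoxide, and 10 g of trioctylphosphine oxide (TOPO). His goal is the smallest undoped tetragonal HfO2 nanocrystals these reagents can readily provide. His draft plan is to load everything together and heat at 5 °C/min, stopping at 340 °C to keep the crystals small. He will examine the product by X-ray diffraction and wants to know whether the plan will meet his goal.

In this reaction, the phase depends on how hot the TOPO is when the precursors enter.

**What will his plan produce?** It will give monoclinic rods, probably because nucleation starts during warming, when growth along one axis is favored.

**What should he do instead?** He should premix the solids in a glovebox, then tip them all into vigorously stirred TOPO already at 340–390 °C, using an argon counterflow, hood, and shield.

**Which temperature suits his goal?** He should choose 390 °C, which still gives tetragonal dots and makes them slightly smaller.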